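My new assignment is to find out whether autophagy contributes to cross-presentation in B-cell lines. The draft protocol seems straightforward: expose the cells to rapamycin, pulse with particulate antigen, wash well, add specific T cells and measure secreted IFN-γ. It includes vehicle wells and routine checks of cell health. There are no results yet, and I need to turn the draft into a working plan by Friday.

What catches my eye is that the cells receiving the drug must also stimulate the T cells. Anything rapamycin does to that encounter will enter my readout. It can lower IFN-γ after thorough washing, even with minimal peptide, and with no obvious change in viability, uptake or MHC-I. I will therefore expect a decline. That expectation rests on little evidence and might not hold for primary dendritic cells or fixed cells, so I will check it in my lines.

First, and most importantly, I need a peptide partner for every particle condition, including vehicle, in every line. Peptide needs no processing, so it reveals the drug's other effects. I will adjust both antigens to similar responses on the rising part of their curves, because surplus peptide could mask the loss.

Second, each experiment gives me R = drug response / vehicle response for each antigen, and D = ln(particle R) − ln(peptide R). I will test D itself against zero, assuming general suppression multiplies both responses by the same factor. If both fall and D stays near zero, I have no processing claim.

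Third, a pilot will supply the between-experiment standard deviation, s. Detecting a log effect d takes roughly 8(s/d)² + 2 independent experiments at 80% power and two-sided α = 0.05. I will use ln(R) for the overall decline and D for processing.

Fourth, I will transfer supernatant from washed, treated cells onto T cells with untreated, peptide-loaded presenters. Inhibition there would point towards carryover.

Last, I want another perturbation, measuring labelled-particle uptake and MHC-I each time. Starvation can boost uptake, chloroquine and 3-methyladenine can depress peptide responses, and a null result from partial ATG5 knockdown would tell me little. Whichever I choose, I will assign to processing only what exceeds the peptide effect and survives the uptake check.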